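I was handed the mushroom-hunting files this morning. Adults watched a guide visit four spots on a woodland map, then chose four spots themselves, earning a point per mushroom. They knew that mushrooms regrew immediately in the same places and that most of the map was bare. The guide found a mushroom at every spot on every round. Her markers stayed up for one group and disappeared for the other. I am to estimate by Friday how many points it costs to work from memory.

Gaps in these tasks arise when people forget, but also when hiding the markers leads some to copy everything, failures included, despite understanding the game. Averages blend the two, which is why I would usually classify individuals first.

This guide never failed, though. Copying her exactly earns full marks, so a switch to copying cannot lose anyone points. I can use the standard analysis. I will calculate each person's mean points per round, subtract the hidden group's mean from the visible group's, and give a confidence interval with participants as the units.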